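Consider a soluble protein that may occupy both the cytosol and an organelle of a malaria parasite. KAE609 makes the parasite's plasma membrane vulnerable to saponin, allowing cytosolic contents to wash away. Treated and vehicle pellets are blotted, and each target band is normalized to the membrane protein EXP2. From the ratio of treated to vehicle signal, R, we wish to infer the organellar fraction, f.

Equating R with f counts unreleased cytosol as organellar. With intact organelles and cytosolic release efficiency e,

R = f + (1 − f)(1 − e).

Thus R approaches f as e approaches one. Because e is protein-specific, neither aldolase loss nor growth EC50 establishes it. Release can be partial at 100 nM yet complete at 1 µM, so run both beside vehicle for 2 h and interpret 1 µM. Use synchronized 30–34 h trophozoites, normal sodium and aldolase-validated saponin, rechecking stage and lot if aldolase survives. Evidence covers one enzyme, so verify that a leaderless target escapes completely.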